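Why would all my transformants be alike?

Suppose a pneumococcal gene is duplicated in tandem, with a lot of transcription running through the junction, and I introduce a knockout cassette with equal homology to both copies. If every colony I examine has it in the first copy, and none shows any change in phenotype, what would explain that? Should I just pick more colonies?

Such duplications can give exactly that result, and patA is the known example. There, the phenotype holds because the second copy has new upstream sequence that boosts its expression. Why only first-copy insertions come back is an open question. It could be a preference in recombination, or cells with the other insertion could fail to form colonies. Your result would not separate those ideas, and further picking may just supply more of the same mutant.

Make sure you have about a dozen clones from several separate transformations. Check them against the parent by copy-specific and junction PCR, and set aside any with two insertions or a lost junction.

If you need to know about the second copy, try an arm anchored in sequence unique to its position. Success isn't assured, and toxicity of the insertion would rule it out. Alternatively, compare GFP reporters with no promoter, the native promoter, and the junction plus that promoter. A stronger junction signal supports a role for copy two, short of proving a requirement.

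For now, conclude that the phenotype does not need copy one, and make no claim of redundancy.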